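# Bubble parcels can weaken simulated circulation

When you group Lagrangian bubbles into parcels to simulate gas-driven flow, check how much force each parcel passes to the liquid. In M-Star simulations of a pilot external-loop airlift, parcels of 50 at default coupling halve mean liquid velocity relative to individual tracking, while kLa rises only about 5%. Judging parcel size by kLa alone therefore misses a large change in circulation. Larger parcels lower velocity further and raise kLa, at industrial scale too.

## Why it happens

Velocity falls because a parcel of N bubbles exerts N^n times one bubble's force, where n is the third-law coupling exponent. M-Star's default is 0.5, so 50 bubbles push like seven. kLa holds up because the Higbie kL hardly changes while interfacial area grows, probably as slower circulation retains bubbles longer.

## What to do

1. Look up the exponent. If n is below 1 and N exceeds 1, rerun with only n raised and compare time-averaged velocity. A clear rise means the exponent is limiting the flow.

2. To reproduce individual tracking, set n = 1 and keep parcels small. In the pilot airlift, this restores mean velocity almost exactly for N = 50 to 300. Expect kLa to run a few percent low at N = 50 and over a tenth low at N = 300.

3. At industrial scale, n = 1 can be unstable. If it is, use n = 0.9. In an industrial airlift with N = 150, this runs and gives higher velocities than the default, but don't assume full recovery.

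4. Check velocity and kLa separately against an N = 1 run, scaled down if necessary, and against measurements where available. Individual tracking is not necessarily closer to reality, as reduced coupling may partly mimic real swarm effects. In an industrial bubble column with N = 150, n = 0.5 roughly matches measured overall mixing time, while n = 1 gives an unstable surface and unrealistically fast mixing.

## How far it reaches

The halving applies to the pilot airlift. Don't assume that its size carries over to industrial vessels or plain bubble columns. Check first in other solvers and in stirred tanks where gas drives much of the flow.

## When the default is fine

The exponent has no effect on individually tracked bubbles or one-way coupled particles. Parcel size has little effect on impeller-dominated flow, provided enough parcels are tracked. In the pilot airlift, default parcels are also adequate if you need only the Higbie kL.

## The decision

If parcels must reproduce the circulation of individual bubbles, set n to 1, or as near as is stable, and judge the result by velocity as well as kLa.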